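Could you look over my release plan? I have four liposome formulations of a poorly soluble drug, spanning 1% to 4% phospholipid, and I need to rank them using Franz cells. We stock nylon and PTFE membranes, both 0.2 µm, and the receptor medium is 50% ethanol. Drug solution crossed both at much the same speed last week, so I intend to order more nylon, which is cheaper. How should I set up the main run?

The usual check, that solution crosses quickly and formulations slowly, cannot qualify a membrane. Vesicles may associate with the material and create that gap themselves. Because the interference can depend on composition, membranes that agree on solution can rank liposomes differently.

Before ordering, run all four formulations on both membranes, presoaked in receptor medium, with about six replicates. The 4% formulation matters most, since a lean one may reveal nothing. Include drug solution at the same concentration in the formulations' solvent.

Sample for about eight hours, correct for withdrawals, and plot cumulative release per area against the square root of time. The slope of the linear portion is the rate, and its squared horizontal intercept is the lag. Then cut up each membrane, sonicate it in ethanol for 15 minutes and assay the drug.

Calculate each formulation's nylon-to-PTFE rate ratio with a confidence interval. If the ratios differ beyond scatter, at least one membrane is shaping your comparison. Reject one that combines slower release, longer lag and greater retention. Check the other's receptor samples for lipid, since passing vesicles could inflate rates.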